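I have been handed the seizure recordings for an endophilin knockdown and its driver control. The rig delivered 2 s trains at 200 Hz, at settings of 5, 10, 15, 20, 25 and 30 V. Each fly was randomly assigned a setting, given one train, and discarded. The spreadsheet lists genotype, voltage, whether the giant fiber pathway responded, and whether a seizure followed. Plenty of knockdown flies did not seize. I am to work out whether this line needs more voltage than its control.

Before I fit anything, I need to know what a failure to seize means here. When one fly is taken through rising voltages, the early, weak trains can apparently protect it against later ones, even with five-minute rests and more in some genotypes than others. With data like that, I would want fresh flies started above the typical threshold before I believed in any resistance.

But these flies each received one train. No animal tested at 30 V had been through the lower settings, so there was no earlier train to protect it. The ordinary dose-response analysis applies.

I will exclude failed preparations using the giant fiber column, plot the fraction seizing at each voltage, and fit a logistic regression on voltage and genotype, checking whether a common slope is reasonable. For each genotype, the voltage at which half the flies seize is minus its intercept divided by its slope. I will report those voltages and their difference with confidence intervals. If the knockdown curve never reaches one half, I will simply report its midpoint as above the tested range.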